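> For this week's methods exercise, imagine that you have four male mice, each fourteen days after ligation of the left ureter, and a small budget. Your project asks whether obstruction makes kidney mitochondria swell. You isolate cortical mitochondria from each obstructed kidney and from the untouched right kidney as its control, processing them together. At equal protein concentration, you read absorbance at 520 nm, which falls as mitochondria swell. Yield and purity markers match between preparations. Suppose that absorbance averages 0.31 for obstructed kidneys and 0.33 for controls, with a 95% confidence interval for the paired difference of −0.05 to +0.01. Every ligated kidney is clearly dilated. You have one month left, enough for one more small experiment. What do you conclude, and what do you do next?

At face value, we have a difference of −0.02, with an interval running from about 15% lower absorbance to 3% higher. That leaves room for swelling, so adding mice is tempting. Before spending the month that way, let's see what ended up in each cuvette.

The left kidneys are dilated, so failed surgery is out. Processing was shared and purity matches, which makes a batch effect or unequal contaminating protein unlikely. Might the most swollen mitochondria have burst during homogenisation? Matching yields argue against a large selective loss. Still, the survivors all sat in the same buffer, where reversible volume differences could have faded, so the reading may understate what existed in the tissue.

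Now take the right kidney. Nobody touched it, but for fourteen days it has done the filtering for both, while sharing a circulation with an injured organ. I know from renal physiology that such a kidney hyperfilters and grows, and that its tubules take on more transport work, which mitochondria must power. Those mitochondria could plausibly have enlarged or swollen too. If a normal kidney read 0.40, both sides would have changed substantially and our subtraction would have hidden it. If it read 0.33, there would be little to find. Our data cannot separate those cases, and more mice of the same design never would.

So I'd conclude only that we detected no difference between isolated mitochondria from obstructed and opposite kidneys. I'm confident that this does not show an absence of swelling. A shifted control is a serious possibility, though unproven.

I'd spend the month on four ligated and four sham-operated males, matched for age and run together for fourteen days. I would keep the affordable absorbance assay, processing both kidneys from every animal side by side, and fix a sliver of each cortex at harvest for blinded electron microscopy in case the readings all match again. The deciding comparison is obstructed against sham, while right kidney against sham tells us whether our original control was ever a baseline.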